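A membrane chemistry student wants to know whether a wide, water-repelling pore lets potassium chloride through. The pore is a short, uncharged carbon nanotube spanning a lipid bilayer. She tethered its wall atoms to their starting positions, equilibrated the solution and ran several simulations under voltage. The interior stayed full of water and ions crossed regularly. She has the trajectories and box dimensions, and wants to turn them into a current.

Begin with what produces a crossing. A uniform field E across a box of height Lz supplies a voltage V = E × Lz. Ions driven by that voltage pass readily through a wide pore when it holds enough water to solvate them. Hydration in turn depends on the width and chemistry of the wall.

It follows that tethers can inflate current when they prevent a motion that would expel water. This happens in protein channels whose inner helices draw together and rotate hydrophobic side chains inward. Such proteins must relax unrestrained before their crossings are counted.

Here the wall is a stiff, covalently bonded carbon cylinder. It has no helices to repack or side chains to rotate, so releasing it would leave essentially the same pore. The existing trajectories are suitable.

Each complete monovalent crossing transfers one elementary charge e. Counting net crossings along the field for each species over time t gives I = e(NK − NCl)/t, so chloride moving against the field adds to the current. She should report the mean and spread across runs.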